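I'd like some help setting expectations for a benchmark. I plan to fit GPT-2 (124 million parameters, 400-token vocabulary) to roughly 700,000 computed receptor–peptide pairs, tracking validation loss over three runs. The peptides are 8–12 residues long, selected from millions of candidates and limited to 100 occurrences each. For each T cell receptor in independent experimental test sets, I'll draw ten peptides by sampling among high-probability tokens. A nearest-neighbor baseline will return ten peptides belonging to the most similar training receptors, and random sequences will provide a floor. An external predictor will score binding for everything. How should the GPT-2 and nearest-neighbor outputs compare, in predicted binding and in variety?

It helps to follow one peptide through your pipeline. It is picked from millions because a computation favours its pairing with a receptor, appears at most 100 times, and is broken into tokens. It then either returns intact because a similar receptor turns up, or contributes fragments to a generated sequence. Nothing degrades between steps, but it never sits in an MHC groove or meets a receptor. At scoring, it is still only a plausible computed binder.

Could it simply be memorized and repeated? Your model has ample capacity, so some recall is likely. To erase variety, though, a few peptides would have to dominate. Your cap guarantees at least 7,000 distinct peptides, none exceeding about 0.014% of pairs, while sampling and choosing the checkpoint by validation loss further discourage collapse. Count exact and near matches to training peptides to separate novelty from recall, but I would not expect wholesale repetition.

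The more relevant issue is what the peptide meets at scoring. The external predictor may share training data and preferences with whatever produced your pairs, rewarding some peptides with almost any receptor. That could explain much of the margin over random sequences, although it benefits both methods. Rescoring with shuffled receptors will show how much is receptor-specific.

I would expect both methods to beat random sequences clearly and to be fairly close in predicted binding, since retrieval returns intact peptides already selected for high scores. Any GPT-2 advantage is most likely for receptors without close training neighbors. GPT-2 should produce a broad repertoire with more novel sequences, whereas retrieval cannot leave the training library. That need not mean more variety within each set of ten, because high-probability sampling can yield related variants. Report within-receptor and overall diversity separately, and describe the scores as predicted binding.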